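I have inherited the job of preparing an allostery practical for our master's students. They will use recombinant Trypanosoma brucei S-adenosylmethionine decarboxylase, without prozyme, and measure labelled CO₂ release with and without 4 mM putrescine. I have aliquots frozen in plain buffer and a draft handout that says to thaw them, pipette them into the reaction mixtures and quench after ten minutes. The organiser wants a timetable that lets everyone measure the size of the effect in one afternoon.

These aliquots were frozen without putrescine, so activation would only begin when the students start their timers. It appears to be slow for this enzyme despite the millimolar dose, and they would probably underestimate the effect.

I will have them set up capped tubes with and without putrescine first, leave both at 37°C through a two-hour seminar, and then start with warm substrate. That treatment reportedly leaves the basal rate intact. Two hours is not a proven minimum, so I will rehearse with several waiting times, checking that stimulation levels off and the control holds steady.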